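In poly(vinyl acetate) films containing 15% w/w cellulose nanocrystals, solvent-cast microchannels 100 µm wide keep only about a quarter to half of their depth after soaking and thermal bonding. Channels heat-pressed on their mold keep their shape. Casting alone is tempting because it gives deeper channels at demolding, but the finished devices fail flow tests more often and need over twice the syringe force.

**How should I make the channels?**

Cast the film from DMF on a PDMS mold and vacuum-dry it at 60 °C for one week. Before demolding, press film and mold together between PTFE sheets at 90 °C for one hour. The best pressure is uncertain, so first try the lowest that lets channels survive bonding. Pressing the mold into a flat-cast film under these conditions leaves no usable channel.

A workable bonding recipe is to soak the channel layer and a pressed cover overnight in water at 20 °C, then bond them at 50 °C for 15 minutes.

About four in ten pressed devices still fail, so make spares. To screen them, push air through each submerged device at 100 µL/h from a 3 mL syringe. Accept it only if bubbles appear solely at the outlets, with under 1000 g of plunger force.

**Why does pressing help?**

Pressing stiffens and strengthens the dry film. Greater stiffness is the likely explanation, although bonding happens in the much softer wet state. Whether heat alone would suffice is unproven.

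**Will pressed channels survive implantation?**

Pressed channels 50 or 100 µm wide survive bonding, but at least some 100 µm channels collapse in rat cortex despite passing the air test. Osmotic pumps feeding 50 µm channels discharge their expected volume over six weeks, on average. A single tip outlet collects debris at either width, whereas two angled side outlets collect less.

Adhesion between the softened roof and floor is one unproven explanation for the collapse. Creep or swelling under tissue pressure fits equally well, and narrowing should help either way.

**Can I skip pressing?**

Press by default. Depth loss in unpressed 50 µm channels, other formulations or other bonding methods is uncertain. To check, cast channels at your intended width and press half the film on its mold. Soak and bond both halves identically, then compare three cross-sections each with the depth before soaking. If unpressed channels keep their depth, skip pressing for bench devices only. Otherwise keep pressing, and narrow the channels if pressed ones also sag.

**What should I implant?**

Use pressed channels 50 µm wide, with two side outlets. For other geometries, materials or tissues, confirm delivery in a few implants before committing.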